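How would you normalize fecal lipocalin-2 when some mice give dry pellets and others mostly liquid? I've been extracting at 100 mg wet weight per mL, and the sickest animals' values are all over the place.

I'd normalize to dry weight. Water adds mass to diarrheal samples, so wet weight tends to understate lipocalin-2 in your sickest mice by a variable amount.

Collect directly into preweighed tubes at the same time of day. Mix and split each sample, weigh both portions, and dry one at 60°C to constant weight, usually 24 to 48 hours. Extract the other at your usual 100 mg/mL in PBS with 0.1% Tween 20, then use the dry fraction to calculate ng per gram of solids. For tiny samples, lyophilize and extract the whole thing, after checking recovery on split pellets.

Water may explain only part of the scatter, so also check these:

- High samples may be saturating the ELISA. Run 1:100, 1:1,000 and 1:10,000, going further if needed, and look for agreement between dilutions within the curve.
- Mucus and pellets extract unevenly. Soften pellets in cold buffer, vortex for 20 minutes, and spin at 12,000 g for 10 minutes at 4°C.
- Individual stools vary, so pool two or three per mouse and note visible blood.

For existing extracts, report per wet weight alongside stool consistency. Total protein is a useful secondary denominator, but it also rises with bleeding and exudation. Analyze log-transformed values, since severely colitic mice can really differ severalfold.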